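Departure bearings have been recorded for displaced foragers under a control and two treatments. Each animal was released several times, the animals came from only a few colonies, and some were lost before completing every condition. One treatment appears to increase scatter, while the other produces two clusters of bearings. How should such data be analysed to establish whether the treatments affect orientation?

I would fit a circular mixed-effects model that lets treatment change both mean direction and concentration, with random effects for individual. A von Mises model in brms or Stan is a practical choice. Enter colony as a fixed effect, since a few colonies give a poor variance estimate, and limit your conclusions accordingly.

First express bearings relative to home and plot them by animal, colony and release order. This shows whether the scatter and clusters arise within animals or because consistent individuals disagree. Include release order in the model, since foragers learn.

For the scattered treatment, estimate the change in concentration from control, with an interval, and let the variation between individuals differ by treatment. For the clustered treatment, compare one von Mises component with a mixture of two, using cross-validation that leaves out whole animals. Assign cluster membership per animal if each keeps to one direction, and per release if they switch. Report both directions and their proportions, because the overall mean may point where no animal went. If the clusters are about 180° apart, doubling the angles allows a simpler axial analysis. Check whether they match the directions predicted by competing cues, such as landmarks and path integration.

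Keep animals with incomplete records, as the model can use them provided loss is unrelated to the bearings you missed. Tabulate losses by treatment and repeat the analysis on completers. If disoriented animals were the ones that never returned, you may be underestimating the effect.

If the data are too sparse for this model, calculate each animal's mean cosine of error per condition as a homeward score. Compare each treatment with control by paired permutation tests, with Holm correction. Do the same with mean resultant length to separate inconsistency from a shifted heading, using equal numbers of releases because small samples inflate it. Avoid Rayleigh or Watson-Williams tests on pooled releases, since both assume independence and can mislead with two clusters.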